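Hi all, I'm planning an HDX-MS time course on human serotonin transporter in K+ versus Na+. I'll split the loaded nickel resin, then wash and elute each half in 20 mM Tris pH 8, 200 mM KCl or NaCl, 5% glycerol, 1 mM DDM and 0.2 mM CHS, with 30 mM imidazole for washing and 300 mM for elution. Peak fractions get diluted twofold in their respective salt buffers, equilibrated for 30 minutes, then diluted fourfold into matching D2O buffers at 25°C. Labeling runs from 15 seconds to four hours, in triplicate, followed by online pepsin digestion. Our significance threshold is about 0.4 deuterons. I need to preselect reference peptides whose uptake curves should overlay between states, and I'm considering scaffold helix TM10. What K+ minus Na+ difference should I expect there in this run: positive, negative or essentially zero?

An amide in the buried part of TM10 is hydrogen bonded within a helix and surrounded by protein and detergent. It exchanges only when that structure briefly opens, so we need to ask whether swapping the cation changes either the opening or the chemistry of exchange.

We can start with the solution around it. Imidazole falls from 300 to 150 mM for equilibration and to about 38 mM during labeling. Both halves get the same amount, so any effect on the chemistry of exchange should match. Would an effect on helix opening match too? That requires the Na+ and K+ forms to respond alike, yet we chose these ions because they favor different conformations. A solute this concentrated could act on one and spare the other.

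That argument gives neither a direction nor a location. Those are empirical facts about this transporter in detergent, which no inspection of the protocol would yield. Imidazole raises exchange in K+, including in TM10, while having little effect in Na+. The mechanism is unknown, and I wouldn't extend the pattern to other proteins.

For this run, expect a positive difference in TM10, of uncertain size, and don't preselect it as a reference or credit the increase to potassium itself. I would dialyze each eluate into its own salt buffer without imidazole, keeping DDM and CHS constant, and confirm that it still binds ligand. Then label each with and without imidazole added back at 150 mM for equilibration and 38 mM for labeling, at matched pH. TM10 qualifies as a reference for the dialyzed protein if its imidazole-free curves agree within 0.4 deuterons.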